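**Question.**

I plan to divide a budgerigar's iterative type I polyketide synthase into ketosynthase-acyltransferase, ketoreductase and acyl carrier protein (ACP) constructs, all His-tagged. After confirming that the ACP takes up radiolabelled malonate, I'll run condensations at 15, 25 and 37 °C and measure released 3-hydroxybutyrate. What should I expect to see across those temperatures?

**Best answer.** All three reactions use partners that used to share a chain. Removing surrounding structure can weaken an interaction even when the binding site survives. For instance, trimming a peptide's flanks can reduce T cell stimulation despite an untouched core, possibly by loosening its hold on the presenting protein.

Your ACP may therefore label well and give no product at any temperature, probably because it engages the ketosynthase poorly once untethered. You could end up discarding an active enzyme.

Add parallel tubes with *E. coli* holo-ACP to your first run, matching holo concentrations at 100 µM. This naturally independent carrier can work when adjusting conditions doesn't. Confirm loading of both carriers and priming of the ketosynthase. If both sets are blank, suspect the ketosynthase fragment too and test the undivided synthase.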